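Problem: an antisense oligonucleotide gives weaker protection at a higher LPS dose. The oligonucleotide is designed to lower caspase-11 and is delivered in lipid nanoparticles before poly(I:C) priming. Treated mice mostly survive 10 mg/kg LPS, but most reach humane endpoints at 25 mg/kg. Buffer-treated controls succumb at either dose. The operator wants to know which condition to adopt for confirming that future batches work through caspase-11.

A quick reading would call the lower dose a success and the higher one a failure, and both judgments could be wrong. Poly(I:C) induces caspase-11 without TLR4, yet death after a moderate challenge can still need both proteins. A formulation that only dampens TLR4 signaling could look excellent there. At the higher dose, even complete loss of caspase-11 may save only about one mouse in four.

To resolve it, work through these steps.

1. Check the injections. Give 10 mg/kg poly(I:C) intraperitoneally, followed after seven hours by ultrapure *E. coli* O111:B4 LPS by the same route. Dilute in PBS. The insulin in Opti-MEM makes tiny doses lethal through hypoglycemic shock requiring TLR4 and complement.

2. Let the *Tlr4*−/− mice set the dose. This step matters most. Pilot around 25 mg/kg in primed wild-type, *Tlr4*−/− and *Casp11*−/− animals, and adopt the lowest dose at which the *Tlr4*−/− group reliably reaches humane endpoints. Verify that *Casp11*−/− mice still do better, but never reduce the dose to enlarge that gap. If the two requirements cannot be met together, survival cannot isolate caspase-11 in your colony.

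3. Extend observation past 48 hours. Wild types usually succumb within a day, while *Tlr4*−/− mice can take two, so an early stop counts delay as rescue.

4. Plan for a modest effect. Selective knockdown should at best match concurrent *Casp11*−/− controls. Distinguishing 25% survival from zero with 80% power needs roughly 25–30 mice per group, so size a log-rank comparison from pilot times and record temperature too.

5. Compare the oligonucleotide with vehicle and a scrambled control in both wild-type and *Tlr4*−/− mice. Require protection without TLR4, then confirm knockdown directly, because effects on gasdermin D remain possible.

The suggested dose and expected survival rest on small groups from one colony, so repeat the pilot with your own LPS lot. They do not apply to unprimed mice, LPS priming or live infection.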